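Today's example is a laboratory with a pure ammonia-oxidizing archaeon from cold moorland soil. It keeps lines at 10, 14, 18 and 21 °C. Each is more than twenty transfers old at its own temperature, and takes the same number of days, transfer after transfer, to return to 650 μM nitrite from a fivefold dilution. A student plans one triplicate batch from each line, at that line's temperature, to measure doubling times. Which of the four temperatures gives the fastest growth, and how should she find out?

She should run the one batch and compare the slopes. Let us see why that is enough.

A single batch can mislead when cells have just been moved from their maintenance temperature to a warmer one. A cold-adapted soil archaeon can then produce nitrite very quickly at first, yet slow down at every subsequent transfer. In that setting, you passage the cultures before naming the best temperature, because the initial rate may not last.

Now look at where her inocula come from. Each line already lives at the temperature being measured, and each regains the same nitrite concentration from the same dilution in a constant time. A fivefold dilution allows about 2.3 doublings, so twenty transfers amount to some 46 generations. A line in progressive decline would need longer and longer to recover, whatever was causing the decline. These lines do not. Her batch is simply the next in a stable series.

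So the procedure is the ordinary one. She inoculates three bottles from each line into the usual medium and returns them to that line's incubator. She samples at the start and at regular intervals, often enough to get several points during exponential growth. She measures nitrite colorimetrically against standards, diluting samples into the range of the assay.

Next, she plots the natural logarithm of nitrite against time for each bottle and fits the straight portion. The slope estimates the specific growth rate, and 0.693 divided by the slope is the doubling time. If a slope were 0.10 per day, for instance, the doubling time would be about seven days. She then calculates the mean and standard deviation of the three bottles at each temperature.

She reports all four doubling times from this batch and names the temperature with the shortest as the fastest of the four.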